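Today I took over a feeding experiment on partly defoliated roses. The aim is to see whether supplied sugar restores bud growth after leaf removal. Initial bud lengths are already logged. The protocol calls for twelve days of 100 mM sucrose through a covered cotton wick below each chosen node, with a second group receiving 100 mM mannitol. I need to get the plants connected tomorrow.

Will cotton carry this dose? Crystals along the wick become a concern at around 300 mM sugar and above, and at those strengths I would feed through a cut leaf stalk. Ours is 100 mM, comfortably inside the wick's working range of up to 200 mM, so I will follow the protocol as written. I will thread each wick through a 0.5 mm hole about 5 mm below the node, treating the mannitol plants identically. Since the limit probably shifts with humidity, I will glance at the fibers when refilling.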